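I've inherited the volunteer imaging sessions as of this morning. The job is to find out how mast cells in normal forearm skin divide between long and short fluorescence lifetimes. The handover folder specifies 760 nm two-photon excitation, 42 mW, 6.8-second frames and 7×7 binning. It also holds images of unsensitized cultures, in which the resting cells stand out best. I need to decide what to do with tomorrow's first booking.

I can't let those pictures guide me. In living dermis it's the short-lifetime cells that stand out, by around 2.5 to 2.7 times, so choosing obvious spots would shortchange the long-lifetime count.

Tomorrow becomes a pilot. I'll compare both groups at one depth and power, then base my threshold on the faint ones. My frame time will be 6.8 seconds × photons needed / their binned photons. I'll also revisit some fields with longer frames and a lower cutoff. If the long-lifetime fraction climbs, my settings aren't sensitive enough yet.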